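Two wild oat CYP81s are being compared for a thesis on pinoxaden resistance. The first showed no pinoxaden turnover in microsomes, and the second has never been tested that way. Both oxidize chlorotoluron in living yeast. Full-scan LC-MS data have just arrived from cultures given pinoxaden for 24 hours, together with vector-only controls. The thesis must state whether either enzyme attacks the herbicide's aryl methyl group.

**Which product should be sought first?** Seek the acid at m/z 347.160, checking controls and fragmentation. Its essentially irreversible formation can exhaust the plant-type alcohol despite host reductases. Evidence is sparse, so extract the alcohol (333.181) and aldehyde (331.165) as well.

**Is the first enzyme still a candidate?** Yes, a CYP81 that appears silent in microsomes can yield the acid in intact cells.

**If the second gives no products, is it inactive?** That verdict needs a microsomal test with pinoxaden. Cells that handle chlorotoluron can still conceal activity toward another herbicide.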